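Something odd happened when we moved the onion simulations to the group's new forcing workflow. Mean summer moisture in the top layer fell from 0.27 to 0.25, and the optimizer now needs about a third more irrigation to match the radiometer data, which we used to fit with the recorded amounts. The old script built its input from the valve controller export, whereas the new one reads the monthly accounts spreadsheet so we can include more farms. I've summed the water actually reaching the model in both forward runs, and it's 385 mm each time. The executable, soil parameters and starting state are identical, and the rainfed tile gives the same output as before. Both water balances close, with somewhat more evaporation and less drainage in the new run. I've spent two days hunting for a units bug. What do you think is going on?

My best bet is timing. The new workflow probably spreads each monthly total into a constant drizzle, whereas the controller supplied real pulses. Tiny applications can evaporate from the canopy or surface before soaking in, giving more evaporation, less drainage and a drier top layer, which the optimizer offsets with extra water. Mean surface moisture often rises only slightly with added irrigation, so closing a 0.02 gap could well take a third more. Matching 385 mm totals effectively rule out units.

Not every model or soil behaves this way, so check yours. Plot irrigation per time step for both runs, then work through these:

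1. If the new input is flat, average the controller data by month and run it through the old script. Getting about 0.25 confirms the cause. Fix it by distributing monthly volumes over the valve opening times.
2. If monthly totals differ, billing dates may be shifting water out of summer. Assign volumes to the actual meter reading periods.
3. If both inputs have similar pulses, check the hour and route of application. Midday watering, or adding water as interceptable rain, can raise evaporation, so match the old settings.

For farms without controller exports, build events from each grower's usual depth, interval and start time, preserving monthly totals. Test that on the onion field first, and vary the interval and start time to see how much uncertainty they add. Judge it by the retrieved seasonal total, which can be far off even when correlation is excellent. Leave the soil parameters alone, since retuning them would hide the forcing error.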